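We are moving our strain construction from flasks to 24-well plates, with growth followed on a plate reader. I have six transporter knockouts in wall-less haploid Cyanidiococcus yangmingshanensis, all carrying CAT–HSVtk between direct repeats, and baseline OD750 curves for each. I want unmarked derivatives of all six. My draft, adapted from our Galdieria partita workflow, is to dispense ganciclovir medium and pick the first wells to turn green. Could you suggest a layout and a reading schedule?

The detail that matters is that your drug comes from a Galdieria workflow and your cells are Cyanidiococcus. Ganciclovir inhibits this alga only weakly even when it expresses CAT–HSVtk, for reasons that remain unknown. Your first green wells would be full of cells that still have the marker.

Fill the plates with 5-fluoro-2′-deoxyuridine (5-FdU) medium instead. HSVtk turns this compound into 5-FdUMP, which kills by blocking thymidylate synthase. It is also sold as floxuridine. Take care not to order 5-fluorouracil or 5-fluoroorotic acid.

1. Prepare acidic liquid MA without chloramphenicol, with 10 µg/mL 5-FdU (about 41 µM) as your central condition.
2. Assign the six columns to 0, 2.5, 5, 10, 20 and 40 µg/mL. Give one row on each plate to wild type and the others to knockouts. The series is worthwhile because the recommended dose and timing derive from just one haploid background.
3. Incubate under your usual conditions, limiting evaporation so that the wells last beyond three weeks.
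4. Read the plates on day 7 and inspect the cells too, since dead cells also scatter light. Choose a concentration at which most knockout cells have died while wild type survives. Should all concentrations only slow growth, test another HSVtk substrate before giving up on the marker.
5. Return the plates to the incubator and keep reading the flat wells. Cells that have recombined out the cassette start out rare, so expect their outgrowth near day 21.
6. Isolate clones from those wells. Flanking primers should give the shorter excision product, and cassette-specific primers should give none.
7. Confirm that chloramphenicol inhibits each clone again, because a mutation in HSVtk can also turn a well green.

Your Galdieria workflow can stay on ganciclovir.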